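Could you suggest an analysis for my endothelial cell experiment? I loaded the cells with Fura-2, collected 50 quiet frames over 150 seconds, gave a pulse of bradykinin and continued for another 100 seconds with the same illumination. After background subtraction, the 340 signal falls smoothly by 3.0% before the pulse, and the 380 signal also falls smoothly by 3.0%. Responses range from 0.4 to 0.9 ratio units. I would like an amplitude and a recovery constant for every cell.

A resting Fura-2 ratio changes as exp[−(k340 − k380)t], where each k is that signal's fading rate. When the rates differ, you need to fit an exponential to the pre-stimulus ratio only and divide out its extrapolated trend before measuring anything. Your signals lose the same fraction over a long baseline, so their rates match and the fading cancels. Any difference hidden by rounding is tiny beside a response of 0.4. I would therefore use the standard analysis.

Start by forming each cell's ratio from aligned, background-subtracted images. Average its 50 resting values, excluding any beyond two standard deviations, and subtract the result throughout. Read the amplitude A at the peak time tp, then fit the recovery with A·exp[−(t − tp)/τ]. This gives you the rate constant 1/τ and the initial recovery rate A/τ.

Look over the residuals and allow an added constant where there is a sustained plateau. Treat unusually slow decays in your faintest cells cautiously, as noise can produce them.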